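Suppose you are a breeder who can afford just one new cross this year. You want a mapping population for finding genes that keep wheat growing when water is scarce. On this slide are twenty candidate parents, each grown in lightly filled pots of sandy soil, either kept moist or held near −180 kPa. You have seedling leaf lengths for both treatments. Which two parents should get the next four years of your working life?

Most people would cross the least and most stunted lines. They might then spend years mapping responses to hard soil. Such drying can triple resistance in loose loamy sand to around 1 MPa, and 0.75 MPa restricts leaves and tillers despite plentiful water. Before crossing, probe wet and dry pots with a penetrometer. Then grow the candidates in wet sand, weighted to give 0.75 MPa or left unweighted, and compare stressed-to-control leaf ratios across both experiments. Matching rankings suggest, though only indirectly, that your extreme parents differ in tolerance of impedance.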